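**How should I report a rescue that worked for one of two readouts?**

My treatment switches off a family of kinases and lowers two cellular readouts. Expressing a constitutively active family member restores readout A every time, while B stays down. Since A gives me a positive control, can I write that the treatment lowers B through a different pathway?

**Best answer**

First knock down each family member individually, check that the others remain intact, and measure A and B together. Isoforms often divide the work, so B may depend on one that you left inhibited. A validates your construct only for that member's own outputs.

Then deplete the upstream regulator through which the treatment shuts the family off. If this protects B during treatment, and both family-wide inhibitors and another isoform's knockdown lower B, that isoform is the probable route. For now, write that the member you tested was insufficient to restore B.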